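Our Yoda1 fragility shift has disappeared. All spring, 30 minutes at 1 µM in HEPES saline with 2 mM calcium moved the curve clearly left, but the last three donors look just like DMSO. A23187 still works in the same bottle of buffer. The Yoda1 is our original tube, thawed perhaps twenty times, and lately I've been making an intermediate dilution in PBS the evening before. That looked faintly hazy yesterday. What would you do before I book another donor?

Drop the overnight PBS dilution. Yoda1 is poorly soluble in water, and that haze is probably your dose precipitating. The A23187 result says your calcium, Gardos channels and assay are fine.

Warm the stock to room temperature, vortex and check for crystals. Make a 1 mM intermediate in DMSO, then add it 1:1000 straight into the warm cell suspension while mixing. Match the DMSO in the control and keep the hematocrit you used in spring.

The second suspect is the stock itself, since repeatedly opened DMSO takes up water and Yoda1 can come out of solution. I'd replace it anyway: dissolve fresh powder at 10 mM in anhydrous DMSO and freeze single-use aliquots.

Before booking anyone, use leftover cells, even a few days old, to compare DMSO, A23187, old stock via overnight PBS, old stock added directly and new stock added directly. Two or three NaCl concentrations around half lysis will do. If both direct additions work, it was the PBS step. If only the new one works, bin the old tube. Without spare blood, a calcium assay in a PIEZO1-expressing line can compare the preparations.

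If neither stock works, try 1, 5 and 15 µM, and check whether your washes have changed, because residual plasma can bind Yoda1.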